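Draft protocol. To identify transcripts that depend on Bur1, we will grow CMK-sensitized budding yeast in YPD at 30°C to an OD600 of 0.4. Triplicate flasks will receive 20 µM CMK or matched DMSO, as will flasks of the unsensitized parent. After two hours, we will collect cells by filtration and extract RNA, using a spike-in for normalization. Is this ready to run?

Comments. Off-target effects are the obvious worry, but the treated parent covers those. My concern is the unobserved stretch between dose and harvest, because a response that dips and rebounds looks small from its far end. In simulated digestion of some oily medicines, the drug in the watery phase plunges within minutes and then climbs back, so the final sample conceals the trough.

Bur1 activity can trace such a curve, recovering partly by 60–90 minutes, probably because kinase is replenished while free CMK is lost. Your RNA could come from recovering cells, and real targets would be missed. Experience varies among labs, so test your strain first.

1. Spot threefold dilutions of both strains on 10 µM CMK and DMSO plates. Agar can sustain the block for days.
2. In liquid, blot Rpb1 linker phosphorylation at 0, 15, 30, 60 and 90 minutes.
3. Harvest RNA while phosphorylation is low, starting at 15 minutes.
4. If stable transcripts require two hours, try redosing both strains every 20–30 minutes, and verify inhibition by blot.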